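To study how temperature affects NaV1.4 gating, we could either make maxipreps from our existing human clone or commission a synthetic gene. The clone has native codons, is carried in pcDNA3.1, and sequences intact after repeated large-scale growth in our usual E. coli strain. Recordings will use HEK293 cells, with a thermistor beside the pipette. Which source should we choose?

One might question the true temperature at the cell, but the thermistor settles that.

A long sodium channel gene grown in bacteria does invite a thought about deletions, which probably spread when intact copies slow their hosts. Poison frog NaV1.4 can rearrange whether native or conventionally optimized, and is rescued by resynthesis for the greatest possible DNA difference without changing the protein.

That remedy is for sequences that bacteria fail to maintain. Many sodium channel genes propagate without it, and this one does so in the very vector, strain and scale proposed. A new gene would cost time and solve nothing. Use the existing clone, with your normal growth conditions and routine verification.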